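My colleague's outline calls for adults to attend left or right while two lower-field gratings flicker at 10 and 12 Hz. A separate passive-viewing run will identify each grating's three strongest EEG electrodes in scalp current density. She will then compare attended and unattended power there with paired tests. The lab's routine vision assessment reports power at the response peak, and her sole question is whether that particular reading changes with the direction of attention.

Fix the electrodes from the passive run before looking at the attention conditions. That keeps the selection independent of the contrast, and the outline already provides the data to do it.

Choosing the strongest channels causes trouble when the aim is to discover whether and where attention acts on the response as a whole. With steady lower-field flicker at 10 Hz on the left and 12 Hz on the right, current density peaks opposite each stimulus while the attention increase appears on the same side. That broader aim would call for a cluster-based permutation test across the scalp.

Here, however, the quantity of interest is the peak reading used in the vision assessment. A larger effect elsewhere, whatever produced it, would not alter the answer to her question. She should average power over the three chosen electrodes for each grating and condition, run the paired comparisons, and give confidence intervals. An effect found there stands, and should be reported as a change at the response peak.

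I approve the plan as written.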